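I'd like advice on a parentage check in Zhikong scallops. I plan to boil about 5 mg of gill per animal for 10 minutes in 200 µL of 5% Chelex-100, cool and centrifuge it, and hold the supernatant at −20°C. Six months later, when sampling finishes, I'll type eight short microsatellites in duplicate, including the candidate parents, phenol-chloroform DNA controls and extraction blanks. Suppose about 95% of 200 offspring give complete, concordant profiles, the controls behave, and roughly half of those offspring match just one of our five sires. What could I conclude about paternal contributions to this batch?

If those offspring all match the same male, you could conclude that paternity is strongly skewed, with him siring about half the batch at the stage sampled. That is roughly 95 of 190 typed offspring, or about 43 to 57% allowing for sampling error, against 20% expected from equal contributions. If you mean that half are uniquely assigned across various sires, the rest remain unresolved, and you would need more loci to estimate overall shares.

Eight reasonably polymorphic microsatellites will usually separate five sires well when the candidate parents are typed, and matching one while excluding the other four is good evidence of paternity.

Crude Chelex extracts can deteriorate in storage, but short targets generally amplify well after six months at −20°C, and your complete, concordant profiles and well-behaved controls would show that yours had lasted. The ten or so failures are too few to matter. Even if all or none belonged to the leading male, his share would only range from about 48 to 53%.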